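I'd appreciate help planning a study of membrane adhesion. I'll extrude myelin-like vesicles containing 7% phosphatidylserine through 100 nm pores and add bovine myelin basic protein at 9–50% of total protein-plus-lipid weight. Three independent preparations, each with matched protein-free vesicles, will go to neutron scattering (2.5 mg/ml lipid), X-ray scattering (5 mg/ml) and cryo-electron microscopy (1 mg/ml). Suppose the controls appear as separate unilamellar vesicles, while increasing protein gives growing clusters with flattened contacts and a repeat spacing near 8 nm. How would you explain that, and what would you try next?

I start with charge: myelin basic protein is strongly cationic and partly inserts into bilayers, so vesicles containing phosphatidylserine offer it suitable surfaces to bridge. A roughly 5 nm bilayer plus 3 nm of hydrated protein would give your spacing.

Could I be seeing pre-existing multilamellar vesicles, or crowding during cryo-EM blotting? Either should also affect the controls, and blotting cannot produce a repeat in solution scattering, so neither is persuasive.

Standard vesicle scattering models assume isolated, evenly suspended shells. Clusters violate that and may settle, which could distort fitted amounts considerably, but would barely move the repeat peak. I'd use a stacked-membrane model and compare successive frames.

I'd explain the result as protein-mediated adhesion, strong enough to flatten vesicles against each other, with more protein creating more contacts. The 8 nm repeat resembles one bilayer plus a myelin-like cytoplasmic apposition, about half the full native period. Next I'd measure bound protein by co-sedimentation, vary salt and phosphatidylserine to test the electrostatic contribution, and use neutron contrast variation to locate the protein. Time-resolved scattering with a contents-leakage assay would then show whether the vesicles stay intact or rupture into stacks.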